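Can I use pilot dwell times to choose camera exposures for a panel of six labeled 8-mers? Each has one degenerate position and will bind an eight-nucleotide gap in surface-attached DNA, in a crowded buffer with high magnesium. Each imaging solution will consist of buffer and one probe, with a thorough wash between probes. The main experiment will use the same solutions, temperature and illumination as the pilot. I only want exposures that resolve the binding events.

Yes, you can. Your pilot measures the events under the conditions in which you will image them.

Carrying dwell times over becomes questionable when they are measured with probe alone and then applied to a mixture containing excess unlabeled strand complementary to the gap. With probes and buffers like yours, that competitor can shorten the measured dwell. The evidence is limited and results differ among labs, so anyone using such a mixture should check dwells with and without it. Your solutions contain only buffer and one probe in both stages, so there is no added competitor to account for and no reason to titrate one.

Fit each probe's dwell distribution as usual. If it needs two exponentials, the mean is τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), with a₁ and a₂ the fractions of events. A shorter pilot exposure will show whether you are missing brief visits. It does not matter here whether an apparent event includes rapid rebinding. Choose your exposures from the pilot dwells and go ahead.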